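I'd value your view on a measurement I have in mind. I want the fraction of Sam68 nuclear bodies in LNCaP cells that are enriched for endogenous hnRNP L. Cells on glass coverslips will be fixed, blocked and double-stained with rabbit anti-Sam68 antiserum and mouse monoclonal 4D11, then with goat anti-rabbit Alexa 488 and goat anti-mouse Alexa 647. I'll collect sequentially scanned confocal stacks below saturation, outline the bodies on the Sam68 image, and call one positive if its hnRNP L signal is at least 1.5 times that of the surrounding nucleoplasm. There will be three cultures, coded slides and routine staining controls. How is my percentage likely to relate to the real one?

Each body is compared with nucleoplasm in the same cell and channel, so antibody concentration, laser power and depth largely cancel. Outlining on Sam68 avoids selecting for bright hnRNP L, and sequential scanning of these well-separated dyes makes bleed-through negligible. What remains are differences between a body and its surroundings.

One is antibody access, since a dense body could hide the single 4D11 epitope more than nucleoplasm does. A threefold enrichment would need its relative labelling halved to be missed. That is possible, but nothing here suggests it, and these bodies are ordinarily accessible to antibodies after permeabilization.

Another is size, because blur dilutes a small object's contrast while leaving uniform nucleoplasm unchanged. Sam68 bodies are roughly 0.3–1 µm across, so larger ones retain much of their contrast. If half the excess signal survives, a true twofold enrichment just reaches 1.5. Losses should therefore mainly involve small, weakly enriched bodies.

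Finally, these bodies often adjoin nucleoli, which contain little hnRNP L. A reference ring that was one-third nucleolus could make an unenriched body score 1.5. Using actual nucleoplasm, as planned, avoids this, provided the mask excludes those readily visible dark regions.

The percentage should be a reasonable estimate of the real fraction enriched at least 1.5-fold, probably slightly low because of borderline bodies. The measurement can proceed as designed, and showing the distribution of ratios will reveal how much the cutoff matters.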